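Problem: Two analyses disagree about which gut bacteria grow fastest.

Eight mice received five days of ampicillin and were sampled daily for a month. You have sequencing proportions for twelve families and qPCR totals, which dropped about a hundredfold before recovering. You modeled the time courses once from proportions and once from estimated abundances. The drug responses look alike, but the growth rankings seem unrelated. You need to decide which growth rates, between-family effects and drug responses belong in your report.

Likely cause: Total load varied widely. A log-ratio Lotka-Volterra fit treats load as constant. Since load multiplies only the interactions, it is tempting to discard those and keep the growth rates. Yet growth is what can lose all agreement between fits. Interactions tend to survive fairly well, and drug effects best. The intercept may absorb the missing load effect, but that explanation is untested.

Deciding check: Divide all totals by their overall mean and compute the variance. Near or above 1, do not interpret the relative growth rates. Well below 1, expect reasonable agreement and look for a mismatch in the fitting.

To compare the fits properly, work through these steps.

1. Replace each proportion with (p + 0.001)/1.012 for your twelve families. Multiply by scaled load to get abundances.
2. Pick as reference the always-present family whose Δlog p/Δt varies least.
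3. Regress daily changes in log(pᵢ/p_ref) on the previous day's proportions and an ampicillin indicator. Separately, regress daily log-abundance changes on the previous day's abundances and that indicator. The intercepts are the growth rates.
4. Use ridge in both, since elastic net may zero different terms in each. Tune separate growth, interaction and drug penalties by withholding entire mice.
5. Subtract the reference's parameters from the absolute fit, then correlate the fits one parameter class at a time.
6. Restate drug effects by subtracting that of the family steadiest during dosing.
7. Test withheld forecasts against a no-change baseline. Composition may be predicted well even when growth rates disagree.

What to report: Lead with the drug effects and then the interactions, provided they agree in your comparison. Both are differences from a reference, so weak effects have unreliable signs. Log-ratios cannot describe true loss or arrival of a family. This guidance has little data behind it, variances far above 1 are untested, and matching fits can still both be biologically wrong.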